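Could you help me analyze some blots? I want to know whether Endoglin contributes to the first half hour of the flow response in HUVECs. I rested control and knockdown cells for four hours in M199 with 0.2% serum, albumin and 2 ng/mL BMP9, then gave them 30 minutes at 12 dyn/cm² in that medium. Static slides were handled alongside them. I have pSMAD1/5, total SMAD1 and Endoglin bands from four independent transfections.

The standard analysis compares induction after brief flow in low serum, and its weakness is that removing serum normally removes BMP9 and BMP10. A co-receptor that captures scarce ligand can then look essential.

Your medium, however, contains 2 ng/mL BMP9. That lies within the circulating range of roughly 0.5–15 ng/mL and is about forty times the concentration that half-maximally activates ALK1. Your cells had ample ligand, so use the standard analysis.

1. Confirm Endoglin depletion in each transfection, and check that the bands are within the linear detection range.
2. Divide pSMAD1/5 by total SMAD1 in every lane.
3. Calculate the flow-to-static ratio for each siRNA.
4. Compare the log ratios between knockdown and control, paired by transfection, and report a confidence interval.
5. Plot the static values too, since a changed baseline can distort fold induction.

If induction falls, you can conclude that Endoglin contributes to the early response in this medium. Your question needs no repeat in high serum. Keep the claim to 30 minutes, because cells adapted to flow can behave differently.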